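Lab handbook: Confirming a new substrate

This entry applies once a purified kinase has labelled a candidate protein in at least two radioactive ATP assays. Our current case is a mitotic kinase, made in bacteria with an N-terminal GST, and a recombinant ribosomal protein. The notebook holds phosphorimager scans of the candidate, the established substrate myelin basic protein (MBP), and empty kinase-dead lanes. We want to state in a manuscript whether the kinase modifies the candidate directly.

A quick write-up would credit the kinase with something shown only for its GST-fusion preparation. Such preparations can label additional proteins while handling established substrates normally. MBP shows only that the enzyme is active, and a dead mutant abolishes tag-enabled labelling along with the genuine kind. Steps 1 and 5 matter most.

1. Split a single batch. Cut the tag off one half and remove GST and protease. Handle the other half identically without protease, so that handling cannot explain a difference.
2. Run a stained gel, because incomplete cleavage could preserve a false signal and degradation could erase a true one.
3. Prepare His- or FLAG-tagged kinase, ideally also from a second host. This tests the enzyme without GST or protease treatment.
4. Titrate every form to find its linear range, since saturated reactions conceal differences.
5. Assay all forms on the candidate and MBP side by side, retaining the dead mutant. Keep molar concentrations, times and exposures equal so the lanes are comparable.
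6. Compute R = (candidate − background)/(MBP − background). A general loss of activity leaves R unchanged, whereas a change in specificity shifts it.
7. If another kinase is known to modify the site, titrate it in parallel to put the efficiency in context. Test assembled ribosomal subunits too, because a site exposed on free protein may be buried there.
8. Match the claim to the outcome. Similar R values and an inactive mutant justify reporting direct phosphorylation in vitro, with its relative efficiency. Loss of candidate labelling alone means dependence on the tagged preparation. Loss of both signals calls for fresh enzyme.

Skip the tag comparison if untagged kinase already labels the candidate under comparable conditions. The precaution rests on one kinase, and the mechanism is unresolved. A blank lane may hide weak activity that an antibody could detect, and no outcome here establishes a cellular function.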